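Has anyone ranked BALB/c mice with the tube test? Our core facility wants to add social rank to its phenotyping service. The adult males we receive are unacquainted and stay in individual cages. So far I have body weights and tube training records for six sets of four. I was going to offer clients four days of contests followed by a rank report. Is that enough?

I would not promise that. Unacquainted, individually caged males that meet only in the tube can keep trading places throughout a week. The expectation of quick results comes from cagemates, who already have relationships. Strangers probably need territorial interaction to form theirs.

The evidence for providing it comes from C57BL/6J males in one laboratory, and other labs' results are mixed. Treat the following as a pilot to validate in BALB/c.

First, assemble sets from different litters, no more than two weeks and roughly two grams apart. Allow five to seven days of single housing, and maintain it afterward.

Second, and most importantly, run a resident-intruder round robin. Every pair meets twice, once on each mouse's home ground, for 30 to 60 minutes under dim red light. Four mice need twelve sessions across roughly six days. Supervise them, with approved stopping rules for injury.

Third, time each opponent's flight, avoidance, curled posture and upright fending. Divide his total by both opponents' combined total. The more of the defending he does, the lower his expected rank. Attacks and matched body weights are poor predictors in C57BL/6J, so do not rely on them here.

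Fourth, hold tube tournaments for a week or longer. Each day needs two round robins, with the animals' order flipped for the second.

Finally, establish that there is something to report, since random wins also yield a ranking. Plot Elo ratings and look for trajectories that stop crossing. Rate stability between round robins from zero (every rank changed) to one (none changed). Track consecutive repeat wins per pair, up to four, returning to zero whenever the winner switches. Both measures should beat coin-toss simulations, and ranks should hold for at least four round robins.

Keep some sets on a time-matched tube-only schedule. They will tell you whether the encounters help your strain beyond practice alone.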